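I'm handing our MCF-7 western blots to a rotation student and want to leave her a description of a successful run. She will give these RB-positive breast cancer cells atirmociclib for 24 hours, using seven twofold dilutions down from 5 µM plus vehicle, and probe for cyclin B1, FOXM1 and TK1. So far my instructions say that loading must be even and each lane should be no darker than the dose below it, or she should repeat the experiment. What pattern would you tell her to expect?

Remove the rule about successive lanes, because it could reject a correct blot. Tell her to expect a dip, with some bands strengthening again near 5 µM while generally remaining weaker than vehicle. CDK4 inhibition depletes these proteins by arresting cells in G1. High doses probably reach other CDKs and trap some cells in G2/M, where cyclin B1 and FOXM1 accumulate.

Give her this plan.

1. Tabulate Ki across the CDKs and estimate IC50 = Ki × (1 + [ATP]/Km). The constants for CDK1 and CDK2 are a few hundred nanomolar, making inhibition plausible at your top dose.

2. Quantify each protein separately across replicates, keeping any reproducible upturn. Not all three need show one.

3. Reserve sister wells for DNA staining, phospho-RB and growth. G1 enrichment with reduced phospho-RB marks the useful range. A growing G2/M peak in cultures that remain inhibited suggests she has exceeded it.

4. Repeat with RB-deficient MDA-MB-468 cells and a more selective compound. Substantial activity without RB argues against CDK4 alone.

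The cause is unconfirmed, so let her own data establish the turning point.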